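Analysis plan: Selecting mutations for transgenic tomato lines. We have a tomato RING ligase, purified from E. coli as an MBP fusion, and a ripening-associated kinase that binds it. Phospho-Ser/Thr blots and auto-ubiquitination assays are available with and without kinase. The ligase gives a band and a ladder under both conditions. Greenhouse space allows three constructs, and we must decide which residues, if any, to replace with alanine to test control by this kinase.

We will choose residues only after establishing a dephosphorylated baseline. The ligase has no kinase domain, but bacterial kinases may have filled its regulatory sites and activated it. Selecting only sites that gain phosphate in the existing comparison could therefore exclude those that matter most. Support for this host effect is sparse and qualitative, so we will check it directly.

1. We will dialyze the ligase against 1,000 volumes of 20 mM MOPS pH 7.5 and 1 mM DTT, with salt if needed, and reserve an untreated sample.
2. We will apply lambda phosphatase in its buffer with 1 mM MnCl₂ for two hours at 30°C, at a dose beyond which the signal falls no further. A mock will undergo identical handling without phosphatase.
3. We will remove the phosphatase by repurification, avoiding heat and EDTA to protect the zinc sites.
4. Stripped ligase will receive active or kinase-dead kinase for one hour at 30°C in 50 mM HEPES pH 7.9, 10 mM MnCl₂ or the preferred metal, 1 mM DTT and 0.2 mM ATP.
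5. For every sample, we will divide phospho-signal by MBP signal and assay equal ligase amounts, checking that ubiquitinated kinase does not inflate the ladder.

The deciding comparison is among untreated, stripped and rephosphorylated ligase. If signal and activity decline with phosphatase, hold in the mock, and recover only with active kinase, we will map the restored sites by mass spectrometry. Alanine substitutions that weaken the rescue in vitro will get priority for greenhouse space.

Activity that persists after verified stripping will mean that phosphate is dispensable in this assay. Loss without rescue will be inconclusive, and signal that resists phosphatase will prompt checks of antibody specificity and site accessibility. Regulation in fruit will remain a separate question for the plants to answer.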